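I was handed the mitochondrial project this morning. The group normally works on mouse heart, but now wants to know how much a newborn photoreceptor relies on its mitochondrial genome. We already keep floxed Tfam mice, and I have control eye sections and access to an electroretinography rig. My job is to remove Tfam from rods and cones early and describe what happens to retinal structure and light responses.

What else would suffer if it lost Tfam? Nearly everything would, so I need to know exactly where my Cre acts. A catalog entry saying "Crx-Cre" won't tell me. The 12-kb promoter line hits the pigment epithelium and some brain regions as well. I could end up with swirling nuclear layers in small, dying pups and blame it all on photoreceptor mitochondria. A poor electroretinogram wouldn't alert me, since a clean deletion could give that too.

So I'll ask for the 219-kb BAC-Crx-Cre by name. It spares the epithelium as far as anyone can detect, and a real outer segment defect should still show even if layering and body size stay normal.

That advice comes from just one pair of genes, so I'll map recombination with tdTomato first, looking at photoreceptors, epithelium, and bipolar cells. Then I'll breed knockouts alongside Cre-negative flox/flox siblings and confirm TFAM loss by staining. I want light and electron microscopy at nine days, recordings at about fifteen, and more sections at seventeen. If I see whorls or crooked incisors, I'll hunt for stray deletion before writing anything.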